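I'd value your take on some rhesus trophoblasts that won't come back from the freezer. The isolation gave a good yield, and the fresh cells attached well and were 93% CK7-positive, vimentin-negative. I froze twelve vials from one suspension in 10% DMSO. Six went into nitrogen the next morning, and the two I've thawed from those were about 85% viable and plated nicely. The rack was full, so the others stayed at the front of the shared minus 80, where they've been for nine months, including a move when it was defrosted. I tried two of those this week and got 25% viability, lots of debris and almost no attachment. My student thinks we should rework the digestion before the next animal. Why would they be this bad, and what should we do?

The storage at minus 80 is almost certainly responsible, and I'd leave the digestion alone. Your nitrogen vials are the ideal control, since the same suspension, frozen the same way, came back at 85% and plated well.

Cells slowly deteriorate above about minus 130°C, and repeated warming lets ice crystals grow. Nine months beside the door, plus the defrost move, could easily explain your result.

- Move the four remaining minus 80 vials into nitrogen and mark them as compromised. This stops further loss but won't reverse the damage.
- Save the four good vials for the experiments that matter most.
- Reserve nitrogen space before the next animal, borrowing some if necessary. Cool at about 1°C per minute and transfer the next day, or within a few days at most.

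If you need the damaged cells, thaw the vials quickly at 37°C, dilute gradually into warm medium with serum, and pool them. Spin at about 200 g for five minutes, adding DNase I if they clump. Plate densely in a small well according to the live count, then wash off the debris the next morning.

I'd use any survivors only for pilot work such as antibody testing, because they may no longer represent the original population.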